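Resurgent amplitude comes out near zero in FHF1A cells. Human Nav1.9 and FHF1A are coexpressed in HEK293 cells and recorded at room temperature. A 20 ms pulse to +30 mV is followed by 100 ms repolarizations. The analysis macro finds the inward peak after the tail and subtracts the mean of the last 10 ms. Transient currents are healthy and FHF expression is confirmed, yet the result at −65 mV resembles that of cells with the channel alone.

The macro's baseline contains a slowly growing, FHF-independent current, probably window current. True resurgence peaks about 2 ms into repolarization, before that current builds, so the subtraction can erase it.

Turn off end-of-step subtraction, but keep leak correction. Also restrict the peak search, or the plateau may be scored as resurgent. Search from when channel-only tails have mostly faded (4 ms, or earlier if possible) until just before the slow rise. Express that peak as a percentage of the transient peak near −30 mV, and list the plateau separately.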